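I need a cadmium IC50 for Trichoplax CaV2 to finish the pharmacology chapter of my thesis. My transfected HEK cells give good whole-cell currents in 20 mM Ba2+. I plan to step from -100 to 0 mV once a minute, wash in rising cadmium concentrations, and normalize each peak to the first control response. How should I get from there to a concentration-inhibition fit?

Stabilize the control current first. This channel passes progressively less Ba2+ with each pulse, even at one pulse a minute from -100 mV. You would count that loss as block and overestimate cadmium's potency.

To stop it, hyperpolarize to -200 mV for 50 ms right before every step to 0 mV, throughout control, cadmium and washout. Confirm steady peaks and leak in a cadmium-free run of equal length. Then fit I/Icontrol = 1/(1 + (C/IC50)^h), where C is concentration and h is the Hill coefficient, and report the waveform alongside your estimate.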